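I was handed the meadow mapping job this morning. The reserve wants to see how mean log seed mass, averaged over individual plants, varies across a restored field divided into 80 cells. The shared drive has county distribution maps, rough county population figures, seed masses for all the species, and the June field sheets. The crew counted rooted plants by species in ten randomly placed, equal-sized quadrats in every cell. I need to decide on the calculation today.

Numbers like these come from someone kneeling beside a frame and tallying what grows inside it. They carry sampling noise, but they measure abundance in the cell itself.

Is there any reason for me to distrust them as weights? I would be wary if I were dividing county populations by range areas to fill unsurveyed ground. Those stand-in densities can favor the wrong species, and a simple species average often does at least as well. But the crew sampled all 80 cells, with the same effort in each. I have no gaps to fill, and discarding their counts would waste good information.

I will use the standard community-weighted mean. For each cell, I will pool the ten quadrats to get each species' count n, take its log seed mass t, and compute Σnt/Σn. The county files can stay out of it. I will resample quadrats within cells to estimate uncertainty, flag cells with very few plants, and label the finished map as describing the June vegetation.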